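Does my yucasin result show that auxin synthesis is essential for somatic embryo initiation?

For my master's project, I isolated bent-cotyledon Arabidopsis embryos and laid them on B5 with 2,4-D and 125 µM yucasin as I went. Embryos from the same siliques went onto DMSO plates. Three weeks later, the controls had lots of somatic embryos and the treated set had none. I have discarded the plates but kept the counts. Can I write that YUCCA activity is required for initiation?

A final count of zero can arise in two ways: the explants live but fail to make embryos, or they die before they have the chance. Placing newly isolated embryos straight onto yucasin can kill all of them. Your controls never met the compound, so their health cannot separate these explanations. Without survival records, your result is inconclusive.

Repeat it with a day of preculture, as follows.

1. On day 0, put every embryo on solid B5 with 2% sucrose and 4.5 µM 2,4-D, with no yucasin. This is the essential change.
2. On day 1, move them to the same medium with 50, 100 or 150 µM yucasin, or solvent alone. Keep DMSO at 0.1% and transfer the controls too. New embryo identity will not be detectable for about five more days.
3. Record throughout whether explants are growing or bleached and arrested.
4. On day 14, move them to half-strength MS with 1% sucrose and no 2,4-D. Count embryos on day 21, and work with a dose that reduces yield without killing the tissue.
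5. To identify the stage affected, image a WOX2 reporter on days 5–9. Cotyledon signal normally emerges weakly on days 6–7 and brightens a day or two later. With preculture and 150 µM yucasin, expect it to emerge and then fade.
6. Test specificity with L-kynurenine and with IAA add-back. Titrate both, because doses suited to the more sensitive AHL15 overexpression system may not suit 2,4-D cultures.

Fading signal would support a role in maintaining embryo identity. It would not exclude a role in initiation, since residual synthesis or auxin made on the first day could contribute.

The lethality is known from one laboratory, and its mechanism and dose range are not established. You can check it by adding a directly plated group and comparing survival.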